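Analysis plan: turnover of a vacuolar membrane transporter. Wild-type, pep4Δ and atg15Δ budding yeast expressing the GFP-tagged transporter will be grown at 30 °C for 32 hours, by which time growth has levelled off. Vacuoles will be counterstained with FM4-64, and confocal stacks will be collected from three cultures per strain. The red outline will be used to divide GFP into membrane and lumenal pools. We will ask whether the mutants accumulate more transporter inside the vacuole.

The customary 30-minute chase suits log phase, but dye delivery slows in early stationary phase, so our outlines would include dye still in transit. We will instead chase wild type for about 3 hours in spent medium. Both mutants are slower still and often incompletely labelled by then. Because the evidence is qualitative, we will pilot 3, 4 and 5 hours per strain, choosing the shortest chase giving rims that match transmitted light. Staggered pulses will equalize culture age at imaging. Where labelling remains incomplete, we will outline vacuoles independently and report that fraction.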